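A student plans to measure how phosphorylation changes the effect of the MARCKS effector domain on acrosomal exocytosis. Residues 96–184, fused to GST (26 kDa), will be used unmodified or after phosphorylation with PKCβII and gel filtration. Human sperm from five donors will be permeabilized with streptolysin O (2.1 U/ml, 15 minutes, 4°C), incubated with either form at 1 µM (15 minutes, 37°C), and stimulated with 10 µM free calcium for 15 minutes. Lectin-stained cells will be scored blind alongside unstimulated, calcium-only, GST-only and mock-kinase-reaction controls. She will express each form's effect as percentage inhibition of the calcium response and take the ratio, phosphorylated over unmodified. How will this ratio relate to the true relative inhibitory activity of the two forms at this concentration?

The ratio should be a fair estimate of the true relative inhibitory activity at 1 µM, within the scatter from donors and scoring. A value near one means that phosphorylation makes little difference, and a value near zero means that it largely abolishes inhibition.

Unequal entry could distort the ratio only if one form were substantially held back from the cell interior. Streptolysin O makes pores roughly 25–30 nm across, large enough to admit antibodies. The fusion protein is about 36 kDa, or about 72 kDa as a GST dimer, and three or four phosphates add only about 0.3 kDa. They reduce its positive charge, but that hardly affects passage through such wide, water-filled pores. Diffusion over the few micrometres of a sperm head is also fast compared with the 15-minute incubation, so both forms should reach essentially the same free concentration.

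Any change in membrane binding once inside is part of the effect of phosphorylation being measured, and the controls account for GST and carry-over from the kinase reaction.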